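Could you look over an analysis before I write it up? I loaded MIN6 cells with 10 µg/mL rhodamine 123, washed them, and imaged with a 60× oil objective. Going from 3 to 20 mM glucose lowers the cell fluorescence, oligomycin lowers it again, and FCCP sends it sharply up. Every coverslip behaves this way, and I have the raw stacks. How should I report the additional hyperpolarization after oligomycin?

Most people would express the second drop as a fraction of the FCCP response. First find out whether it reflects potential at all. Oligomycin can reduce the light from mitochondria, which this assay assumes is fixed. They are so bright that losing 5% can look like halving the cytosolic dye. Consistent coverslips and a healthy FCCP response cannot exclude that.

Go back to your stacks and make a high-pass-filtered copy showing only mitochondria. Collapse it into a maximum projection across time, then mark parts of nuclei untouched by any mitochondrion. Transfer those marks to the original stacks, subtract background, and plot F/F0, where F0 is the mean at 3 mM glucose. Expect glucose to lower this signal and FCCP to raise it.

Now examine the oligomycin step alongside your filtered mitochondrial and whole-cell curves. A further nuclear fall supports hyperpolarization. If only the other curves fall, report that none was detected. Potential may already be near its ceiling, which does not mean ATP synthesis is absent. Confirm either outcome with calibrated, nonquenching TMRM.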